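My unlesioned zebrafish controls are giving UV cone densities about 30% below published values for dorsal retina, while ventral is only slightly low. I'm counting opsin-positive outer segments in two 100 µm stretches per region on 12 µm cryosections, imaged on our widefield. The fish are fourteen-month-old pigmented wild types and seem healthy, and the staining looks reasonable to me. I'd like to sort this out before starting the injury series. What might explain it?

I'd first suspect that you and the paper are sampling different places. UV cone density varies across the retina, so "dorsal" can give quite different values depending on distance from the optic nerve and whether the section is central. A general staining or calibration problem should lower both regions similarly. Match their positions, using only dorsoventral sections through the nerve head.

Next, check the size and age of their fish. The retina stretches as it grows, so large fourteen-month-olds can have lower cone densities than young adults. Running a few younger fish alongside yours would test that. Compare units and section thickness too, since counts per 100 µm don't convert directly to flat-mount densities.

Your counting could also contribute. Two stretches contain few enough cones that a handful changes the result considerably, especially when the cut runs along or across mosaic rows. Outer segments can also overlap on widefield, tear off or be hidden by pigment. Count four or so stretches per region on three nonadjacent sections from five or six fish, using z-stacks with DAPI, and average per fish.

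Real loss is less likely, but dorsal retina is particularly susceptible to light damage, so check whether these fish live on a brightly lit top shelf. If so, compare siblings from a dimmer one.

The quickest check is to recount your existing slides at matched positions, then put a couple on a confocal. If the deficit disappears with position, it was sampling, and if it disappears on the confocal, it was detection. If it persists, stain two or three flat mounts. A complete but widely spaced mosaic points to growth or strain, whereas gaps suggest loss.

Provided the mosaic is intact and your counts are repeatable, go ahead with the injury series. Size-matched siblings processed alongside the injured fish are a better baseline than published values.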